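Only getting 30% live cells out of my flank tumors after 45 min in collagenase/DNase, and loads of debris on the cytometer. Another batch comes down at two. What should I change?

My best bet is that you're carrying over necrotic core, with harsh digestion adding to the damage. For two o'clock, collect into cold medium, process promptly, and cut away any soft, crumbly center. Mince the firm rim to 1 to 2 mm with fresh blades, without crushing it.

Digest up to 0.5 g in 5 mL of RPMI with 1 mg/mL collagenase IV and 0.1 mg/mL DNase I, rocking gently at 37°C. At 20 minutes, let the fragments settle and move the released cells into cold buffer with 2% FBS and 2 mM EDTA. Give only the leftovers another 15 minutes in fresh enzyme. Strain at 70 µm without grinding, wash twice at 300 g for five minutes, and keep any red cell lysis to a minute or two.

Check one tumor with trypan blue or AO/PI after mincing, digestion and washing. Poor viability throughout suggests necrosis, while a drop identifies the damaging step. If it stays low, use a dead cell removal kit or density gradient on all samples alike, since either can skew populations.

Your 30% may also be misleading if debris is counted as cells. Run an unfixed aliquot with DRAQ5 and DAPI, and calculate viability among nucleated events only. If the cores are badly necrotic, harvest the next cohort smaller.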